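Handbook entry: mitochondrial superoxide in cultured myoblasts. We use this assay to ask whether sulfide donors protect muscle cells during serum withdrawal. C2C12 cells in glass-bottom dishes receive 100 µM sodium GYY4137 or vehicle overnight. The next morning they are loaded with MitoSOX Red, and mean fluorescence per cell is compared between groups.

A cell's brightness depends on both its superoxide and its supply of working probe. GYY4137 can quench MitoSOX directly, so adding dye to the treatment medium may imitate protection. The evidence is limited and comes from worm plates, so check your own medium.

1. Incubate vehicle, donor, dye with vehicle, and dye with donor without cells. Differences here cannot be biological.
2. Repeat in buffer with xanthine and xanthine oxidase, because unoxidized dye is dim. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A value reproducibly below one rules out loading them together.
3. Wash treated and control cells three times, then stain in identical donor-free medium. This matters most, because it keeps the reagents apart. Pilot a short loading time, since treatment effects may fade.
4. Give extra control cells donor just before washing. Dimming suggests carryover, although normal staining cannot exclude interference from internalized donor.
5. Measure membrane potential, which drives dye uptake, and confirm decreases with an independent redox sensor. Nearly dark cells suggest probe failure.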